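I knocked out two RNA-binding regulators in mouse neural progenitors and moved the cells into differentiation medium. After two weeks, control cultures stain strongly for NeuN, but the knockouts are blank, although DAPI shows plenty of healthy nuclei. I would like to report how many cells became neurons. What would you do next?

Removing RNA regulators can erase a marker's signal while the transition it reports still happens, so your blank cultures might contain neurons. Stain both cultures for an independent neuronal marker, such as MAP2, and check for declining SOX2 and growing neurites. Count cells as neuronal when those three agree, even without NeuN. Infer a block only if progenitor features persist and neuronal markers and morphology are both absent. Bright controls validate the antibody but cannot show that knockout neurons express NeuN. Marker loss is only a possibility here until you check.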